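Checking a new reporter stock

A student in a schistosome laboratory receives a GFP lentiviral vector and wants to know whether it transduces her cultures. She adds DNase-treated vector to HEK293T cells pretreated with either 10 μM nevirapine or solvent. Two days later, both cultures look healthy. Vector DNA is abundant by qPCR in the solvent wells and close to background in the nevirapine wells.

Drug controls can mislead in intact schistosomula, where limited evidence indicates that provirus signal persists under antiretrovirals despite integration. These cultures, however, are human cells, in which nevirapine readily reaches and inhibits reverse transcriptase. The ordinary interpretation applies.

The student should normalize vector copies to a host reference gene and calculate the inhibited fraction as 1 − (treated ÷ untreated). Carried-over plasmid would be unaffected by the drug, so a fraction near one shows that the signal depends on reverse transcription. She can accept this as the usual confirmation of transduction and proceed.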